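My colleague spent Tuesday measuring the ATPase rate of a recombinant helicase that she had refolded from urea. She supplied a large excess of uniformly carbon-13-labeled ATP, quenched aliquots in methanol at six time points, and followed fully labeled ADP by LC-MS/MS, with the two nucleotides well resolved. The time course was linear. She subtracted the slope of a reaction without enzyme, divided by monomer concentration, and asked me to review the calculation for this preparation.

Her calculation stands. I considered whether she needed to subtract an extract of helicase given no substrate, since refolded proteins can still hold ADP from the expression host. When ordinary ADP is measured, that residue can be mistaken for product, and an enzyme-free reaction will not expose it. She monitored fully labeled ADP, though, which could only have come from her substrate. Host nucleotide has a different mass and adds nothing to that channel. Her blank covers spontaneous hydrolysis, so she can report the preparation's rate as calculated.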